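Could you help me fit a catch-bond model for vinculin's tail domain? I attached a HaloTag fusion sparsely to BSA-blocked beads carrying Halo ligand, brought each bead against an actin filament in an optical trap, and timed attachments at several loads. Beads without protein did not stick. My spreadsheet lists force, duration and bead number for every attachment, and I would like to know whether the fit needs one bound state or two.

Each duration ends when something between bead and filament gives way. Usually that is the actin bond, but some protein may merely be adsorbed to the BSA. Load probably strips such a molecule off, leaving one event and a silent bead. Because bond and anchor failure rates add, these events can resemble an extra short-lived state. Protein-free beads cannot expose this.

Before fitting, make beads without Halo ligand, then block, incubate with the full fusion, wash and assay them as usual. The artifact's frequency is not established, so you need this measurement.

Next, sort your spreadsheet by bead. Call a bead active only if it gave at least two separate loaded events, and improve washing or raise that cutoff if ligand-free beads pass. Report single-event beads and keep them in the total tested, but discard their durations. Confirm that roughly a tenth of beads are active.

Fit both models using only repeat binders with tens of events, all releasing in one step. A real second state should appear within individual beads.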